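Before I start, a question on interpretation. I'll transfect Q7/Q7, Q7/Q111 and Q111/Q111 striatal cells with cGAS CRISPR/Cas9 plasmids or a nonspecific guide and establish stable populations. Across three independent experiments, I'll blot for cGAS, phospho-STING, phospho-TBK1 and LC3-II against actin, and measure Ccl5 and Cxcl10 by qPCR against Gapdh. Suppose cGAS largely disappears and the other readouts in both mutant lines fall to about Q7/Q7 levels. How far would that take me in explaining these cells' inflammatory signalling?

Your phospho-STING and phospho-TBK1 blots report pathway activation, while Ccl5 and Cxcl10 report its transcriptional output. Other sensors, including RIG-I and Toll-like receptors, can drive TBK1 and these chemokines. If they were sustaining the excess independently of cGAS, though, those signals would stay high after cGAS disappeared.

Could making the lines produce the fall? Off-target editing is possible, and a nonspecific guide does not reproduce it. However, it would have to affect most cells in both mutant populations and happen to suppress the very pathway downstream of your target. That is much less likely than the loss of cGAS you can see on the blot. Transfected DNA can itself activate cGAS, but this should have subsided in stable populations, and your control cells share the transfection and selection. An independent guide or cGAS rescue would be useful confirmation.

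LC3-II is the less specific readout, because it falls with either reduced autophagosome formation or faster clearance. You would need a lysosomal block such as bafilomycin to make a claim about flux, but the inflammatory conclusion does not depend on it.

Provided the control-guide mutants remain elevated, your result would be good evidence that cGAS is required for most of their excess STING–TBK1 activation and Ccl5 and Cxcl10 expression. It would leave open which DNA activates cGAS, how mutant huntingtin brings that about, and whether the same holds for other inflammatory outputs or for striatal neurons in vivo.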